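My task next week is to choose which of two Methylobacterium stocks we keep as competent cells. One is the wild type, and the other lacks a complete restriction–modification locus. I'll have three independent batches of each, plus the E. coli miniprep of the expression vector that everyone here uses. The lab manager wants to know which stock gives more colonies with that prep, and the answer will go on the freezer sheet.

Does it matter that the deletion takes out the methyltransferase too? It would if I were using the difference between strains to say how strong the deleted system is. Loss of a methyltransferase can release a nuclease that targets methylated DNA, and the difference would then combine the removal of one obstacle with the arrival of another.

But I'm being asked which stock gives more colonies with our usual prep. The net effect is exactly what people will get at the bench, whichever enzymes produce it. The two strains and the one miniprep are all I need.

I'll give every batch the same amount of vector, keep cell density, pulse and recovery time constant, and plate dilutions that I can count. Then I'll correct for dilution and the fraction plated, convert to transformants per microgram, and compare the log values across batches.

The freezer sheet will give each strain's efficiency with our standard miniprep. If the deletion strain is clearly higher, we'll stock it, and otherwise we'll keep the wild type.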